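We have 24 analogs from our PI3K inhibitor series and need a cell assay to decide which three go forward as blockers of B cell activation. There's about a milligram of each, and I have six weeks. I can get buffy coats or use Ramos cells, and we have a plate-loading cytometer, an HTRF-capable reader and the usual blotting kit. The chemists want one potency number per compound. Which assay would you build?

I'd measure anti-IgM-induced CD69 on primary B cells by flow, using buffy coat PBMCs. It tests the activation you want to block, depends strongly on PI3Kδ and needs no purification.

Freeze PBMCs from three donors and make 10 mM DMSO stocks, for which a milligram is ample. Rest thawed cells for two hours, then plate 200,000 per well in 96-well plates in RPMI with 10% serum. Preincubate for an hour with ten threefold dilutions from 10 µM, at 0.1% DMSO. Stimulate for 18 hours with F(ab')2 anti-IgM at roughly its EC80, often 5 to 10 µg/mL. Avoid whole IgG, which engages inhibitory FcγRIIb. Stain for CD19, CD69 and viability.

Put unstimulated wells, stimulated vehicle wells and an idelalisib curve on every plate. Give the chemists the geometric mean IC50 across donors with its range, treating differences under threefold as ties.

Allow two weeks for setup, two for screening and two to retest the best six in whole blood with anti-IgD or anti-CD79b, since protein binding can reorder them and plasma IgM soaks up anti-IgM.

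Phospho-AKT Ser473 HTRF in stimulated Ramos cells is the better choice if donor responses prove erratic or the chemists need weekly turnaround. It only shows pathway inhibition, so confirm those winners with CD69.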